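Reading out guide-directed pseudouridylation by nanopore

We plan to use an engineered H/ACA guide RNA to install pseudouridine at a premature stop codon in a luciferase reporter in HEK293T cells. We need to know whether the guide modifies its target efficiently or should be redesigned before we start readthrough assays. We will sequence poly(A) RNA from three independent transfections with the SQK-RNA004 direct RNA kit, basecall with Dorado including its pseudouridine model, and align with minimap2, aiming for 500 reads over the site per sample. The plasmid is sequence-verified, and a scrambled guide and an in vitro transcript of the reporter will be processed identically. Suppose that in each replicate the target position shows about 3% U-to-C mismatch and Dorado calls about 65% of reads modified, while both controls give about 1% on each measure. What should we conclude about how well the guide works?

The 3% and the 65% measure different things, so they need not agree. A U-to-C mismatch appears when pseudouridine disturbs the current enough for the basecaller to choose the wrong letter. How often that happens depends on the surrounding sequence, the chemistry and the basecalling model, so it need not track occupancy closely. The modification model instead examines the signal at bases called as U. A heavily modified site can therefore be read correctly as U and still be flagged as pseudouridine, although labs report mixed results on how weak the mismatch signal is at such sites with RNA004.

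The main worry with a Dorado call is that this particular sequence might fool the model. But your in vitro transcript has the same sequence without modification and gives about 1%, which rules that out as an explanation for 65%. The scrambled guide similarly excludes substantial endogenous modification or a general effect of transfection. A reporter mutation is hard to square with the verified plasmid and clean controls. Modification of a neighbouring uridine could bleed into the signal, but H/ACA guides select their target through the geometry of the pairing pocket, so I consider that unlikely.

Sequencing deeper would gain you very little. At 500 reads, the sampling error on 65% is about two percentage points, and three transfections agree. The remaining uncertainty is mostly systematic, because your controls establish the false positive rate but not how often the model misses a real pseudouridine in this context. Extra reads cannot fix that, although missed calls would make the guide better than it looks. Filtering out low-confidence calls can shift the estimate either way, and if modified transcripts partly escape nonsense-mediated decay, they could be enriched in the pool. I would not expect either to make a nearly inactive guide look this good, and that surviving pool is the one available for translation anyway.

I would conclude with good confidence that the guide modifies its target efficiently, probably on a majority of reporter transcripts. Report the figure as 65% of reads called modified, since it is not a calibrated occupancy. Keep the guide and go ahead with the readthrough assays.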